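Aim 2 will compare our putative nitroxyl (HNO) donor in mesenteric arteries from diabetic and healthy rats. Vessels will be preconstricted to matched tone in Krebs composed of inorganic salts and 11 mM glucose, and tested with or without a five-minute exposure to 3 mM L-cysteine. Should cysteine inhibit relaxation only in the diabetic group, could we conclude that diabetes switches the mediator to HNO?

Reviewers will think first of unequal contraction between groups, which your matched tone answers. The weaker point is that a probe's success in one group is being used to vouch for its silence in another. Wherever detection depends on the preparation, a difference in detectability can pass for a difference in mechanism.

Your buffer contains no chelator. Under those conditions, cysteine can shift the curve for the known HNO donor Angeli's salt roughly eightfold in diabetic mesenteric arteries, while doing nothing measurable in healthy ones. Your proposed pattern can thus arise with a compound that releases HNO in both groups, and would not establish a switch.

Please add EDTA, which restores inhibition in healthy arteries, at about 26 µM throughout. Test Angeli's salt with and without cysteine in each group, scoring either a lower pEC50 or a lower maximum as inhibition. The diabetic result would support HNO involvement without proving it. The healthy result can be interpreted only once the positive control works in healthy vessels.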